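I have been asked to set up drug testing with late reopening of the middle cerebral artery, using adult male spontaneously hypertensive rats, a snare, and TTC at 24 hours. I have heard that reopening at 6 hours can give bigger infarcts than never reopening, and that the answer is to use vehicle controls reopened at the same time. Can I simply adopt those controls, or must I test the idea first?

A rushed comparison with permanent occlusion could have me calling a harmless drug toxic. Release at 6 hours gives about 1.5 times the permanent volume in this model, and our reaching a plateau at 2 to 4 hours would give me no warning.

I can adopt the reopened controls now, since they share the treated animals' reflow whatever it does. What I must check is the overshoot itself, because results differ between labs.

First, I will pilot 6-hour release against permanent occlusion with a sham release, allocated at random. For planning, I will assume 1.5 times our permanent volume and an SD of 40 to 45 mm³. Each group needs about 16 × (SD / difference)² + 1 rats for 80 percent power at a two-sided 5 percent level. If our permanent volume were 150 mm³, a difference of 75 and an SD of 45 would mean seven per group before exclusions.

Second, I will match anesthesia and feeding, and measure glucose before release, since it rises when fasted rats eat between surgeries. I will watch the artery refill.

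Third, I will have every brain measured blind at 24 hours from occlusion onset. Infarct volume is contralateral area minus surviving ipsilateral area, times slice thickness, summed over slices. I should not expect that correction to erase the overshoot. I will report swelling separately as the contralateral to ipsilateral ratio.

Fourth, I will act on the pilot. If confirmed reflow gives no excess, I will stop planning for one. If it does give an excess, I need an endpoint at 7 days or later before claiming extra tissue loss. Leakage through a damaged blood-brain barrier is the likely cause, but residual swelling or faster lesion maturation could also inflate an early reading.

I will size the drug study from the pilot's numbers, retain a permanent group, and make reopened vehicle rats the comparator.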